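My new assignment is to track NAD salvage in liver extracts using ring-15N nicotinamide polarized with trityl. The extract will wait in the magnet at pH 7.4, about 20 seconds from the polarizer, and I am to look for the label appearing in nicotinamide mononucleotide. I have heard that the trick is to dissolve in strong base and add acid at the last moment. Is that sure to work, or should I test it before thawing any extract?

Does base preserve the ring polarization in transit? Yes, in at least one setup it does. There, pH 12–13 in ordinary water gets the signal through a trip as long as mine, while pH 7.5–8 leaves nothing observable, even with D2O or a transfer magnet. So I can't trust neutral buffer just because the pKa is near 3.4.

Does that guarantee a product peak? No. The basic solution isn't biocompatible, and neutralizing it costs about 80% of the polarization. On a good run I might lose half, and on a bad one almost everything. Only a fraction of what remains will become product before it relaxes. Experience also differs from lab to lab, so I need my own comparison.

First, I'll make the pH 13 medium from 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. With unpolarized sample in it, I'll adjust the acid dose, starting from about 10 μL of concentrated HCl per 500 μL. An overshoot could ruin the enzymes.

Next, I'll dissolve about 50 mg of polarized sample in 4 mL and carry it over still basic. If T1 proves short, I can go to 8 mL, at half the concentration and for a gain that may vary with the instrument. Only at the magnet will I add the acid, shake vigorously for about 4 seconds and acquire straight away. I won't let the solution stand in base, where it slowly forms nicotinate.

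Then I'll dissolve a matching sample from that batch in neutral medium, holding EDTA, volume, route and delay constant. The fair contest is between this sample and the basic one after acid. I'll read both final pH values and repeat the pair if time allows.

If neutral transfer is usable and no weaker, I'll take it. If base clearly wins and leaves enough signal to see a small product peak, I'll thaw the extract and use base. Until one route passes, the extract stays frozen.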